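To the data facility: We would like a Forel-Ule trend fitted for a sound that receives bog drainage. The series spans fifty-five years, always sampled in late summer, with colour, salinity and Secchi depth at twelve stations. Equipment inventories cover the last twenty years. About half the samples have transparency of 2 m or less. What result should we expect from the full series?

Reply: Shifting sampling seasons would be the obvious worry, but yours is always the same. That leaves thirty-five years in which we don't know the highest value that crews could record. An unnoticed ceiling holds readings down while leaving them plausible, and its removal resembles environmental change. Your bog-stained samples would be the ones held down, so the fit could exaggerate browning or create it. We can't predict by how much.

The scale comes in two parts, the Forel set (1-11) and the Ule set (12-21), and earlier crews may have carried only the first. Ahead of outlier screening, we will multiply each year's number of turbid samples by the share of comparable samples reaching 12 in known full-scale years. Years that should have many such readings but have almost none are probably capped, and we will exclude them whole, inventory or no inventory. You will get a trend starting where Ule classes become consistent, with a note of how much the exclusion changes it.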